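**Isolating Gs signals with Nb37 and KB1691**

In split-luciferase recruitment assays in cells overexpressing a receptor that couples to both Gs and Gq/11, the supposedly Gs-specific sensors Nb37 and KB1691 can also report a second signal. Reading the whole response as Gs then overstates Gs activity and can assign a response to the wrong G protein.

The extra signal depends on Gq/11 activation and can persist in cells lacking Gs, even with the cAMP response gone. The sensors may bind Gαq/11 itself, or downstream calcium or lipid changes may affect the readout. Either way, a sensor that responds without its intended target cannot identify that target unaided.

To remove the extra signal, pretreat cells with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37 °C, and keep it present throughout the read. Run 0.1% DMSO alongside, and take the response that survives the inhibitor as the Gs estimate. The cost is that you also lose any real influence of Gq/11 on Gs.

A workable recipe is to read every 30 seconds for a 5-minute baseline and 30 minutes after agonist, normalise each well to its baseline, and subtract the vehicle response. Compare full time courses, because the extra signal can be early and brief. For endosome traces, drop the first 60 seconds after agonist, when plasma membrane signal can bleed through. The difference between the DMSO and inhibitor traces serves as a working estimate of the Gq/11 component, although it isn't established that the two components simply add.

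The effect holds in HEK293 cells with endogenous G proteins and high agonist concentrations. At the plasma membrane, it occurs with VIPR1 for both sensors and with the adenosine A2B receptor for Nb37. At endosomes, the inhibitor removes most or all of the A2B receptor's Nb37 response but little or none of VIPR1's. The effect shouldn't be assumed at native receptor levels or in other formats, such as imaging or BRET.

Wherever Gq/11 coupling is possible, run the inhibitor and DMSO pair by default, once for each receptor, sensor and compartment. Include a known Gq/11 response to confirm that the inhibitor works. If your conclusion hangs on the inhibitor-sensitive signal, repeat in Gαs/olf knockout cells. Its survival shows independence from Gs, whereas its loss points to crosstalk.

Reading the untreated signal as Gs is right with purified Gs. In the system above, it is also right for VIPR1 in Gαq/11 knockout cells and for VIPR1-driven KB1691 recruitment to endosomes. If your paired traces match, omit the inhibitor for that condition. If they differ, report both and use the inhibitor trace as your Gs estimate.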